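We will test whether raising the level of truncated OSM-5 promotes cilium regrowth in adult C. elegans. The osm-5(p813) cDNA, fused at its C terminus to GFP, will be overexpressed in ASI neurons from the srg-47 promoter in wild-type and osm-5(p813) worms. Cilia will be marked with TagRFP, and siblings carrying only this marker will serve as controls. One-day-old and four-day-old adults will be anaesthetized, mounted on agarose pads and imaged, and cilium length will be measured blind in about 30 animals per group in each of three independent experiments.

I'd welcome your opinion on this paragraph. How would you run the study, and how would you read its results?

OSM-5 is the worm counterpart of IFT88, a subunit of the IFT-B complex that carries building materials along the cilium. The p813 allele introduces a premature stop, and mutant cilia are severely shortened. If the truncated protein retains some activity but is scarce, supplying more should support additional growth. The srg-47 promoter tests this within ASI, while TagRFP allows length to be measured independently of where the fusion goes.

Could GFP, at about 27 kDa, produce the effect itself? To give a false positive, it would have to confer cilium-building activity on an otherwise inactive fragment, which is unlikely. If it merely stabilized the fragment, that would serve the aim of raising its level. Steric interference would tend to weaken regrowth, and C-terminal GFP fusions are routine functional reporters for IFT-B proteins, including full-length OSM-5. The truncated end is a different junction, but nothing here suggests that it needs to be free. I would keep the tag, which also confirms expression in the neurons being scored.

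I would therefore run the study as written. Identify the marker-only siblings, collect z-stacks covering each cilium, and trace length from base to tip in the TagRFP channel alone so that GFP does not reveal the group. Use one value per animal, and include experiment as a block when analysing the three repeats.

The key comparison is whether mutant cilia lengthen more between days one and four with the transgene than without it. A larger gain would support the conclusion that extra truncated OSM-5 promotes adult regrowth. An equal advantage at both ages would instead point to better assembly before adulthood. Unchanged wild-type cilia would argue against general elongation, whereas shortening would suggest competition with full-length OSM-5. If GFP is visible but mutant lengths match their controls, this construct gives no support to the idea that the fragment's abundance limits regrowth.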